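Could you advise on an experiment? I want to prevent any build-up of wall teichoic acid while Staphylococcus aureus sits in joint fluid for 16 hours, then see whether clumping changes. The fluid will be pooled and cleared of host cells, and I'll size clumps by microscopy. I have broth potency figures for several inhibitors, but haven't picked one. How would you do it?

Your selection would rest on how bacteria respond in a much simpler liquid than the one you're studying. Tests in contrived surroundings often overrate an organism's susceptibility. Wheat breeders meet this when lines that stand up to bunt disease in the field become infected after artificial cold treatment and indoor growth.

For you, the risk is that a drug impressive in broth only partly works in joint fluid. Clumping might then persist, and you would abandon a hypothesis that could be right.

I can't say that this happens in joint fluid, but it does in human serum. There, targocil, which inhibits export, fails to hold D-alanylated teichoic acid at broth levels even at 128 µg/ml. Tarocin A1 and tunicamycin, acting at the first step, succeed, and the difference is unexplained.

So pilot all three separately, starting with tarocin A1 at 64 µg/ml and the others at 128 µg/ml, beside untreated fluid and broth controls. Disperse the clumps before counting, confirm survival, and measure polymer and D-alanine from equal cell numbers. If the fluid produces a rise, proceed with the drugs that abolish it, ideally two, since tunicamycin can also affect peptidoglycan.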